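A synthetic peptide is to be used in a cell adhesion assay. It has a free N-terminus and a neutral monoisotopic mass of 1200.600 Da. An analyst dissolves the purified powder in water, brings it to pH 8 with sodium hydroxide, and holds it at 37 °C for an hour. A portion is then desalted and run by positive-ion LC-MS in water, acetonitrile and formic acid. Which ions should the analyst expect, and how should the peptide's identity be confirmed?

Begin by identifying the base, because some bases add species to the spectrum. Trialkylamines, even when newly bought or distilled, can carry enough of the corresponding aldehyde to form Schiff bases at peptide N-termini. The shift is +12.000 Da for trimethylamine, +26.016 Da for triethylamine and +40.031 Da for tripropylamine. With those reagents, predicting only the parent peptide can leave real peaks unexplained. The remedy is to mix in n-propylamine at 7–9 mol% of the trialkylamine and wait 20 minutes at room temperature before adding peptide.

Here the base is sodium hydroxide, and the mobile phases contain no trialkylamine either. That source of aldehyde is absent, so the ordinary identity check is the right one.

1. Calculate the protonated ions from m/z = (M + 1.0073z)/z, where M is the neutral mass and z is the charge. The singly charged ion falls at 1201.607 and the doubly charged ion at 601.307.

2. Allow for residual sodium. If desalting is incomplete, a singly charged sodium adduct may appear at 1223.589. It will normally elute with the protonated peptide.

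3. Extract chromatograms for these ions, using a tolerance suited to the instrument, such as 10 ppm on a calibrated high-resolution analyzer. Inspect a solvent blank to exclude carryover.

4. Verify each charge from the isotope spacing, which is about 1.0 for a singly charged ion and 0.5 for a doubly charged ion.

5. Fragment the strongest protonated ion, and match its b and y ions to those calculated for the unmodified peptide.

If the precursor and fragments agree with the calculation, report the identity as confirmed. Investigate any remaining peaks in the usual way, starting with synthesis by-products and oxidation. This preparation needs neither a primary amine pretreatment nor an allowance for aldehyde from the base.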